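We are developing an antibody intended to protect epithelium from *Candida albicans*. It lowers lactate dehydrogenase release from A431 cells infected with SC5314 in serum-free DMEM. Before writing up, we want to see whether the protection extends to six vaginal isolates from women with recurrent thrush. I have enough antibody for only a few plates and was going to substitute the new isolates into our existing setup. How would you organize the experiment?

A straight substitution could suggest that your antibody protects only against SC5314, when the other isolates simply caused no damage for it to block. Most vaginal isolates stall as yeasts or short germ tubes in serum-free DMEM, and injury needs hyphae and candidalysin. SC5314 is unusually filamentous and hides this weakness.

1. Move the whole comparison, including SC5314, into RPMI-1640. Serum-starve confluent cells overnight, then use serum-free, phenol red-free RPMI for wells, inocula and antibody dilutions. Do not add serum to encourage hyphae, as it brings background enzyme and causes clumps.
2. Run a plate without antibody first. Give one yeast per 100 epithelial cells and allow 24 hours at 37°C in 5% CO₂.
3. Confirm healthy uninfected cells, hyphae and repeatable release above background. This check matters because experience with these conditions is still narrow.
4. Compare your antibody with an isotype control on isolates that pass. Express damage as 100 × (test − uninfected)/(untreated SC5314 − uninfected), using wells from one plate.

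Plan replication around a modest signal, since untreated isolates usually reach only about a tenth to a third of SC5314's damage.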